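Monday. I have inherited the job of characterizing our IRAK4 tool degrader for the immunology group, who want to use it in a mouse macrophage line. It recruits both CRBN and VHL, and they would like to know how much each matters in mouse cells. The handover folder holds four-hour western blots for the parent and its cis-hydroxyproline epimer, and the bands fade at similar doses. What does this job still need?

I can't dismiss VHL from these blots. The epimer might accumulate better, letting its CRBN arm make up for the missing one. I'll therefore hold the molecule constant and compare the parent's degradation potency and rate in matched wild-type and Vhl-knockout macrophages. The loss there estimates what VHL provides.

I also need CRBN tracer IC50s for both compounds, live and lysed, bracketing four hours. If the lysed values agree but the epimer's live-to-lysed ratio is lower, extra exposure is probably flattering it. Until then, I'm leaving VHL's contribution open.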